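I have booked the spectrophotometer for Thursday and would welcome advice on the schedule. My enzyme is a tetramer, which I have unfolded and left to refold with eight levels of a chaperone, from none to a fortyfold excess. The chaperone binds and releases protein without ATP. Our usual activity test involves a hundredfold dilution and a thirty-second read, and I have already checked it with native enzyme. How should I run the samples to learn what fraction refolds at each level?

Activity in such samples can keep rising for ten minutes or longer after dilution, even when folding is almost finished. Released subunits have to find partners before the chaperone catches them again. A thirty-second read would therefore miss progressively more recoverable enzyme as the excess grows.

Reserve the first hour for your fortyfold sample, collecting a point every 10–15 seconds. Go longer if it is still speeding up, and schedule the others accordingly. Use the same enzyme amount and dilution each time, and start reading at once.

Scan each curve with a moving window and fit its steepest lasting straight section, including the native control. Subtract the blank slope from all the fits, divide each sample by native, and multiply by 100. That percentage includes subunits that assembled during the assay. It is only a minimum if dwindling substrate or accumulating product slowed the reaction first.

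This behavior is known from GAPDH with trigger factor, mostly refolded on ice. Test your pair by raising both concentrations at a fixed ratio, which should shorten the lag.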